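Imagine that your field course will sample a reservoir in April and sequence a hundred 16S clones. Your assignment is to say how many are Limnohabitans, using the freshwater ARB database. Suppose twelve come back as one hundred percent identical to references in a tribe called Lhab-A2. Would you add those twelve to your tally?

Not yet. Tribes are meant to fit inside genera, but in one version of this database, Lhab-A2 doesn't. It contains LimD, which is Limnohabitans, and GKS16, which is related to Polaromonas. However perfect your match, that label can't tell you which you have. So your default answer is Comamonadaceae, Lhab-A2.

Need the genus? A workable method is to realign your clones together with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter. Then check where each lands in a bootstrapped tree. Tally the ones that sit firmly with LimD.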